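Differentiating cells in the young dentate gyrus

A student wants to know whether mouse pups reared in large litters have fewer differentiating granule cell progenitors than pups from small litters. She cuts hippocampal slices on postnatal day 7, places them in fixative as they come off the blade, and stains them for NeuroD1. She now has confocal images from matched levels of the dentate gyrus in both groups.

NeuroD1 misleads when its bulk mRNA is used to follow neurogenesis in cultured slices, where it can hold steady for two weeks while granule cell production drops about 90%. These slices were fixed at cutting, so they show cells as they were in the animal, where NeuroD1 does mark differentiating progenitors.

The ordinary analysis is therefore right. Count positive nuclei blind to group, divide by dentate area, and average within each pup. Then compare the groups, treating each litter as an independent replicate. A lower density indicates fewer differentiating cells per area.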